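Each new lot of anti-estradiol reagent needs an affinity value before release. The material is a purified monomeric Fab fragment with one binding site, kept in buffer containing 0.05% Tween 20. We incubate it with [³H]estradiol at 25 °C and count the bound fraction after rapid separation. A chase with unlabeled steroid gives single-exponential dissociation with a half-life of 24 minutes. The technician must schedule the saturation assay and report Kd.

Use the ordinary rule of five dissociation half-lives. That rule can mislead with solubilized, possibly oligomeric receptors whose sites seem to lose affinity slowly. For example, [³H]N-methylscopolamine binding to digitonin-solubilized Sf9 M2 receptor at 30 °C peaks near 20 minutes and needs about 15 hours to be safely on its lower plateau. This reagent is a naturally soluble monomer with a single site, so detergent in its buffer gives no reason to borrow that schedule.

1. Incubate for 2 hours at 25 °C, because five 24-minute half-lives bring simple binding to at least about 97% of equilibrium.
2. Span 0.1 to 10 times the expected Kd, so that both affinity and capacity are defined.
3. Keep bound tracer below 10% of the total, so that depletion does not distort the curve.
4. Subtract parallel tubes containing excess unlabeled estradiol, since these measure nonspecific binding.
5. Separate quickly in the cold to limit dissociation.
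6. Fit B = Bmax[L]/(Kd + [L]), which describes one independent site, and record Kd for the lot.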